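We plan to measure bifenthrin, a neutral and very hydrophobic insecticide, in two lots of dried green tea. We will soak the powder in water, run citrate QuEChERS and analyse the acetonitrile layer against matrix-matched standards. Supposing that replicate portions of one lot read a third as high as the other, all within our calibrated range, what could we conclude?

You will be discarding a layer, so I first asked whether your analyte could leave with it. That requires some appreciable affinity for the discarded phase. Tropane alkaloids are protonated in citrate buffer, which is probably why wetting tea markedly lowers their signal. For them, one starts with acetonitrile alone and 30 minutes of shaking.

Bifenthrin, however, carries no charge at this pH and barely dissolves in water. The salty lower layer will hold a negligible share from either lot.

You could conclude that the first lot contains about a third as much, within your sampling and replicate uncertainty. Keep the soak and extract as planned.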